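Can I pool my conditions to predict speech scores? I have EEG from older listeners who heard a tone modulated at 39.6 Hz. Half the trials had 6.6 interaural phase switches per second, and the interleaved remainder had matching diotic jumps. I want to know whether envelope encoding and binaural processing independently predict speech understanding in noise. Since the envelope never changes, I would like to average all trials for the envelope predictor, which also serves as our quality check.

Build that predictor from the diotic trials. Your switching response has harmonics, and the sixth lands on 39.6 Hz. Pooling could put binaural activity into both predictors and blur their separate contributions. Although one phase change briefly depresses the envelope response, a regular train like yours tends to raise the measured peak a little.

To check, average complex spectra from ten-second epochs, separately by condition. Look along the multiples of 6.6 Hz, particularly 33.0 and 46.2 Hz. If the switching peaks there resemble the between-condition difference at 39.6 Hz in size, overlap is credible. It is not established, as modulation of the envelope response could also produce them, and the direction may vary between setups. You cannot subtract them away, because a small harmonic H contributes roughly H cos φ and you do not know its relative phase φ.

Assess your present recordings by rejection rates and noise in nonharmonic bins. Next time, modulate at 79.2 Hz, where little harmonic energy survives and the envelope response is a more dependable quality check.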